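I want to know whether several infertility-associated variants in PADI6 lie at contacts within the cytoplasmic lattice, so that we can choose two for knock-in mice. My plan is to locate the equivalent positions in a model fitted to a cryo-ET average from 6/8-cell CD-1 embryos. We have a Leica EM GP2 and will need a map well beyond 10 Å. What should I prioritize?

Dissociate the embryos and plunge the blastomeres in 2.33% each of DMSO and ethylene glycol, allowing 3 minutes at 1.75% and then 3 at the final strength. Your shortlist depends on map quality, and whole embryos at 7.5% each offer fewer lamellae and weaker contrast. Single cells vitrify dependably on about a third of that dose, with lattices preserved. The reduction probably aids contrast, although much of the edge could come from milling and imaging equipment. Keep the cells apart, mill automatically, and pick your variants from that map.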